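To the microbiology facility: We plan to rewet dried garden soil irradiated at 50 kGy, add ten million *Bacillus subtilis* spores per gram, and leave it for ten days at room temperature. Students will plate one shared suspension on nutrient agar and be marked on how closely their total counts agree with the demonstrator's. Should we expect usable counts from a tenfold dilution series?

Your plan resembles ones in which a supposedly dead background comes back and swells the measurement. Heavy irradiation can leave *Deinococcus* alive in dried soil, and survivors can multiply after rewetting. That misleads anyone who attributes every colony to the added strain.

Your marks, though, depend only on agreement between totals from the same suspension. Any survivors will be in the demonstrator's sample as well as the students', and their colonies are legitimate parts of that total. The spores alone should provide plenty to count, so expect usable plates. Run the usual broad series, and have everyone count those with 30 to 300 colonies.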